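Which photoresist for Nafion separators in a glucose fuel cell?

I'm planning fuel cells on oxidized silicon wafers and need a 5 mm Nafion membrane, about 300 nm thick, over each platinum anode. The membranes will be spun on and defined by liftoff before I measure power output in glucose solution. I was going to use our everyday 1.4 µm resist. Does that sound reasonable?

I'd use 15–20 µm of AZ 4620. Although 1.4 µm comfortably exceeds your dry membrane thickness, far thicker resist helps Nafion pattern and lift off properly. Admittedly, the case for it is anecdotal. You'll know it's working if the resist is intact after coating and you get whole, separate membranes with clean gaps.

If switching would take serious development or cost resolution you need, first compare about 2, 7 and 15–20 µm on spare pieces, and go thinner if the pads are just as good. Otherwise, make the switch now.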